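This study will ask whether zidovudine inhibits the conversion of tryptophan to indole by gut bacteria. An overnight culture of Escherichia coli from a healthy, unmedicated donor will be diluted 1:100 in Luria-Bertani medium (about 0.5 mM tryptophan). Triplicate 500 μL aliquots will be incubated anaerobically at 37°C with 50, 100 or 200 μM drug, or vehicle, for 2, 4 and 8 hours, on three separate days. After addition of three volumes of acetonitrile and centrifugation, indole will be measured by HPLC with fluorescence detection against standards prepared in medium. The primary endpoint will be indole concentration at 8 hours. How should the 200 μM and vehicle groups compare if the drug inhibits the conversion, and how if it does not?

Your readout depends on both how many cells grow and how much indole each makes, and zidovudine is a potent antibacterial against E. coli. Bacterial thymidine kinase activates it, after which it terminates DNA synthesis, causing filamentation and death. Susceptible strains are typically inhibited at roughly a few micromolar or less, so even 50 μM is well above that range, and an unmedicated donor's isolate is probably susceptible. After a 1:100 dilution, the culture needs several doublings before it makes much indole, since tryptophanase is mainly induced late in growth. Lost growth could therefore account for nearly any decrease you see.

A smaller concern is that vehicle cultures may use up most of their tryptophan by 8 hours, capping indole near 0.5 mM. That could hide modest inhibition by letting slower cultures catch up, but it is unlikely to offset strong growth arrest. Resistant mutants may emerge, though probably too late to close the gap.

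I would expect far less indole at 200 μM than with vehicle whether or not the drug inhibits the conversion, with vehicle reaching roughly a few hundred micromolar. The planned endpoint cannot separate your two hypotheses. Instead, measure initial indole production over minutes in washed, already induced cells at equal biomass, with added tryptophan and viable counts, and confirm in lysate or purified tryptophanase with pyridoxal phosphate. Direct inhibition would lower the enzyme's rate, whereas a purely antibacterial effect would leave it unchanged. Normalizing the original cultures to optical density would not suffice, because filamentation and growth phase distort that correction.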